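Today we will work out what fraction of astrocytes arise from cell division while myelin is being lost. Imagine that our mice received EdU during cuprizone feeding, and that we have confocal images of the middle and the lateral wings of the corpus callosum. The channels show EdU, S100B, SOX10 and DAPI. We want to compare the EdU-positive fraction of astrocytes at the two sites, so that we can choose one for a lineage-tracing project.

A quick calculation would compare nearly all the astrocytes in the middle with only a subset in the wings, and could send you to the wrong site. S100B labels almost every GFAP-positive cell at the demyelinating midline. Move laterally and you may lose about a third. Will that cancel in a fraction? Only if the missing cells take up EdU as often as the visible ones, and you don't know that.

So ask whom your marker sees before asking how neatly it segments. Stain spare sections for GFAP, S100B, SOX10 and DAPI. For each site and group, count the SOX10-negative cells carrying either astrocyte marker. Divide the number carrying each marker by that total. This is its coverage, at best, since double negatives stay invisible. The regional pattern rests on little evidence, so do measure it.

Then repeat the EdU staining with whichever marker has high, even coverage. Expect to favor GFAP laterally, accepting a nucleus only when the signal belongs to its own soma or processes. Call your result the labeled fraction of GFAP-positive astrocytes.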